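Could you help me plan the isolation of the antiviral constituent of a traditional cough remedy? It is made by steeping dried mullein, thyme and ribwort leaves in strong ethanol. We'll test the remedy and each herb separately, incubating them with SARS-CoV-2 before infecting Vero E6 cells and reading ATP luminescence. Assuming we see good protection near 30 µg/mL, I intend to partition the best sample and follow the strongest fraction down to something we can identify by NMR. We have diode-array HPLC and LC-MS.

Following the strongest fraction could cost you months and deliver pheophorbide A. This chlorophyll degradation product is common in alcoholic leaf preparations, and at your dose a few tenths of a percent can be the whole explanation. Its performance varies from lab to lab, so settle its contribution in yours before isolating anything.

1. Inject each extract at 10 mg/mL and measure the pigment at 650 nm against standards of about 0.06–15 µg/mL. Divide the result in µg/mL by 10,000 to obtain its mass fraction.

2. Assay pure pheophorbide A over the concentrations your samples deliver. It is a photosensitizer, so match the lighting of standards and extracts, and add a rigorously shielded plate. If shielding reduces protection, fix your lighting conditions from then on. If the compound does nothing under normal handling, follow your original plan.

3. If it is active, establish its curve, from negligible to complete protection, in three independent runs.

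4. Test the remedy and herbs at five doses between about 2 and 100 µg/mL. Protection is (sample − virus control) / (cell control − virus control). Use extract wells without virus to exclude toxic doses and to spot increased luminescence that would exaggerate protection.

5. Multiply each dose by the mass fraction and look up the predicted protection. For instance, 30 µg/mL at 0.1% delivers 30 ng/mL. Dilute further when the prediction is close to 100%, where other actives would be hidden.

6. Retain samples giving over 80% protection and significantly more than predicted, after correction for multiple comparisons. For those with hardly any pigment, compare with zero, allowing about ten percentage points of noise. Confirm the excess independently.

7. Partition a confirmed sample and redo the comparison after every separation, since the pigment collects in certain fractions.

The excess could still come from another chlorophyll derivative, so watch for these by LC-MS. Find the features enriched in fractions with excess protection relative to their neighbors, and purify those for NMR.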